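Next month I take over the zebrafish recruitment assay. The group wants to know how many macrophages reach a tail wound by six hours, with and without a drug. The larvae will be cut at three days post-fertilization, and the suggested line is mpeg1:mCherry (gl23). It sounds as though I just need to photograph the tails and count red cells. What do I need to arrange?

The main thing to arrange is a cross with mpx:GFP (i114). Red alone would give me too many macrophages, since gl23 lights up some neutrophils too. Green will expose those cells, which should come to about one in every seven labeled cells at the wound. Otherwise I could credit the drug with a macrophage effect when it really acts on neutrophils.

When sorting, I need double carriers for the experiment and a few single carriers for thresholds and bleed-through. Snapshots won't do, so I'll book time for full-depth stacks in both channels. My counting window will always run from the end of the caudal vascular loop to the wound margin.

My sheet needs columns for red-only (R), green-only (G) and both (D). A cell earns D only when the two colors evenly fill one outline in a slice. Stacked neighbors count separately, and green inclusions don't move a red cell out of R.

I'll track D/(R + G + D) with and without drug, and hand over R as macrophages and G + D as neutrophils for each fish.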